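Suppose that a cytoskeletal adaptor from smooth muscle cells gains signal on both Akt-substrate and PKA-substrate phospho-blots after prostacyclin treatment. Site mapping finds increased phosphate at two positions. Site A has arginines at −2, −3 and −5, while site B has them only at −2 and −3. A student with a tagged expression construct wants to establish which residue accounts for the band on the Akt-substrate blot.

Start with what each construct can display. Wild type offers phosphate at A and B, each single mutant offers the other site, and the double mutant offers neither.

A perfectly strict antibody would see only A, so mutating A would erase the band. Real Akt-substrate antibodies can tolerate a missing −5 arginine, making B a plausible contributor. Call their induced contributions a and b. Assuming independence, wild type gives a + b, the A mutant gives b, the B mutant gives a, and the double gives zero. Thus, expect either single mutant to retain signal. Persistence after mutating A cannot show that A was unphosphorylated.

It follows that all four constructs must be blotted with and without prostacyclin. For each, calculate Δ = (phospho/total) treated − (phospho/total) untreated. The retained fraction is Δmutant/Δwild type. Neither motif fit nor the sparse existing evidence predicts its size.

If the double mutant still responds, look for sites the mapping missed. If it reaches background and remains functional, the pair is implicated, and the singles show which members contribute.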